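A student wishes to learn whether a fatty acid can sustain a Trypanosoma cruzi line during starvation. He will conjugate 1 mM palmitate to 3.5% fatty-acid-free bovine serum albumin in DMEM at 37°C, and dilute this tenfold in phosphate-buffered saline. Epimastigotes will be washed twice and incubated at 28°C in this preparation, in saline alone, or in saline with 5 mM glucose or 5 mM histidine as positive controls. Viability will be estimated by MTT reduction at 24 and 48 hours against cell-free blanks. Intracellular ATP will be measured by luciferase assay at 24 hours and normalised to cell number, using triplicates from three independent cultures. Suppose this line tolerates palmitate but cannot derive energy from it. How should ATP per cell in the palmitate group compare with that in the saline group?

I notice that conjugating palmitate in DMEM is a recipe for fed mammalian cells, where the solvent adds nothing new. Here the comparison is with bare saline. After tenfold dilution, standard DMEM still supplies about 0.55 or 2.5 mM glucose, depending on formulation, plus typically 0.4 mM glutamine and other amino acids. Epimastigotes use these readily, and the higher glucose figure is half the positive control. Even the lower one is several times the 0.1 mM palmitate. A dense suspension might exhaust it within a day, but would still have starved for less time.

I also wonder about the 0.35% albumin. Epimastigotes can ingest and digest protein, and albumin may protect them, so it could add something. I'd expect less from it than from free glucose and amino acids, though.

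So I expect ATP per cell to be higher in the palmitate group than in saline, possibly approaching the glucose control, even though palmitate contributes no energy. MTT would probably mislead in the same direction. He should conjugate in saline and compare against identically prepared albumin without palmitate. Against that control, this line should show no ATP gain.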